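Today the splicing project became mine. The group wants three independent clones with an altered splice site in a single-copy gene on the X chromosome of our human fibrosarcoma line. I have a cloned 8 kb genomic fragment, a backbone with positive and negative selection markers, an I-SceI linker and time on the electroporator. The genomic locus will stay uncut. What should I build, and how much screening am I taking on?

Working backward, a useful clone must integrate the donor, do so at the right place, and keep my splice change.

Where the cutting happens affects the first two requirements. A tube digest looks tidy, but I should expect only about a third of the colony yield, and targeting may vanish altogether. Degradation is a possible reason. My cuvette will therefore hold 10 micrograms of circular donor plus about 13 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL. A few micrograms of the messenger RNA would also serve and would avoid integration of the expression plasmid.

Linker position governs the third requirement. Changes within a few hundred bases of the break usually disappear, so the linker goes 1.1 kb from the splice change, well inside the fragment. The support for that spacing is slim, and the side of the cut may matter too. I will track retention as I sequence.

Before committing, I will compare this mixture with digested donor, using three times the cells, and with intact donor lacking nuclease. Empty vector will equalize the DNA so that a carrier effect cannot fool me. I will select at several densities and seed about 500 unselected cells from each condition. Multiplying cells plated by the unselected colony-forming fraction gives viable cells, and dividing resistant colonies by that gives integration frequency.

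For screening, I will cautiously assume one targeted colony in two thousand and retention of 0.6. Three clones then require 3/(0.0005 × 0.6), or 10,000 colonies. At 80,000 viable cells per dish and a frequency of 0.001, that means 125 dishes, pending my pilot.

A candidate counts only when both junctions amplify, the parental band is gone and the sequence is right. Random integrants can pick up one convincing junction. Afterward I will use negative selection to recover cells that have resolved the duplication, and read the splice site once more.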